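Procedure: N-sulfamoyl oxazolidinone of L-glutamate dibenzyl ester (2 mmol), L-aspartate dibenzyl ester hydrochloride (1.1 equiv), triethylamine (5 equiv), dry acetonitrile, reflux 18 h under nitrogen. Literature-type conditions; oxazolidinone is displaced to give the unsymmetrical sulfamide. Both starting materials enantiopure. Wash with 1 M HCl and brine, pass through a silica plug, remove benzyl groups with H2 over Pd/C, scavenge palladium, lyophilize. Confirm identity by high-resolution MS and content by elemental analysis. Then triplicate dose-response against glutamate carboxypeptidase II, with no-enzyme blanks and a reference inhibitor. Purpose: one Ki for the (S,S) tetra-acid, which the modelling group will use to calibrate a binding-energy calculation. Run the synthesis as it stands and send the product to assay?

Let's see what has to reach the assay: a known concentration of the (S,S) tetra-acid, since that exact structure is what the modellers will calculate.

In the flask, the aspartate amine replaces the oxazolidinone, probably through base-promoted elimination to an N-sulfonylamine. Exchange could give symmetrical sulfamides, and cyclization onto an ester could give a ring, but those have different masses. Incomplete debenzylation would show up that way too. Salts and water would affect the elemental analysis, and palladium is being scavenged, so the usual composition problems have checks.

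But what could change without altering the formula? Both stereocentres carry a hydrogen next to an ester and, once coupled, a sulfonylated nitrogen. They spend eighteen hours at about 82 °C with roughly four equivalents of triethylamine beyond that needed for the hydrochloride. Deprotonation at nitrogen may protect them somewhat, but triethylamine won't keep everything ionized, and the neutral sulfonylamine intermediate should have a more acidic alpha hydrogen. I can't say how much epimerization occurs, but I can't dismiss it. Enantiopure starting materials only tell us what went in.

Would we lose the wrong isomers afterwards? The washes won't separate them, a silica plug is unlikely to, and hydrogenolysis carries them through. They have identical exact masses and elemental compositions. They could also give a perfectly smooth dose-response curve, with well-behaved blanks and reference inhibitor.

So would it matter? A few percent of an inactive isomer wouldn't. If only half the material were (S,S), though, Ki would be about twofold too high, or 0.4 kcal/mol, and full scrambling could make it fourfold. The enzyme strongly prefers L-glutamate, but we can't assume the aspartate epimer is inactive, so even the direction of the error is uncertain. With a single calibration value, that error passes straight into the model.

I'd run the synthesis, but hold the product back from assay until its stereochemistry is established. Use chiral HPLC, shown to resolve the isomers with standards made from the D-amino esters, since one clean-looking peak alone proves little. If other isomers are appreciable, isolate the (S,S) compound preparatively, and measure the Ki only on that verified material.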